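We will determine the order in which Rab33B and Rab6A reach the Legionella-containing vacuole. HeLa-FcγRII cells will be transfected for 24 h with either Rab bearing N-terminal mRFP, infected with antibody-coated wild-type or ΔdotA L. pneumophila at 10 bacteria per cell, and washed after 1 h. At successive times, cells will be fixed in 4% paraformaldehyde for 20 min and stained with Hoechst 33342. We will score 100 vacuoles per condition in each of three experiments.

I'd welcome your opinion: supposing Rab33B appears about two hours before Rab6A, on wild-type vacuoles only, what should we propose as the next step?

Propose testing whether Rab33B is required to bring Rab6A to the vacuole. Your result would support sequential, Dot/Icm-dependent recruitment, and the natural next question is whether the first arrival enables the second.

Deplete Rab33B with two independent siRNAs, or knock it out, and repeat the Rab6A time course alongside control cells and a rescue with resistant Rab33B. Then do the reciprocal experiment, depleting Rab6A and scoring Rab33B. Keep the same infection conditions and the same scoring of 100 vacuoles in three experiments.

One might ask whether expressing extra, tagged Rab could have produced the order. That would require the constructs either to accumulate on phagosomes indiscriminately or to shift one Rab's arrival by hours relative to the other's. The negative ΔdotA vacuoles argue against the first. The second is unlikely, because both Rabs carry the same tag and are expressed for the same time, and an N-terminal tag leaves the C-terminal prenylation site needed for membrane targeting free. Both fluorescent pools are also present before infection, and Rabs cycle on and off membranes over roughly seconds to minutes, far faster than the gap you would see. The two-hour lead is therefore a reasonable basis for the next experiment.

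If Rab33B loss reduces Rab6A recruitment, rescue restores it, and Rab6A loss leaves Rab33B recruitment intact, you can place Rab33B upstream in a cascade. If each Rab arrives on schedule without the other, and depletion was efficient, they are recruited independently at different stages of vacuole maturation. If Rab6A loss shortens the stay of Rab33B, the later Rab may help retain the earlier one.

Should the dependence hold, comparing rescue by wild-type and GDP-locked Rab33B would show whether it must be active to recruit Rab6A.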